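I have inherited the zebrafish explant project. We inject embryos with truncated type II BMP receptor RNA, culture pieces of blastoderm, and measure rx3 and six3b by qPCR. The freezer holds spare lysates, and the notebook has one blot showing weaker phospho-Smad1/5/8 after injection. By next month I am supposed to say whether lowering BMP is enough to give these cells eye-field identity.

BMP and Activin/Nodal signaling share receptor partners, so one truncated receptor may disturb both. In Xenopus caps, this kind of construct can remove most Smad2 activity while sparing much BMP signaling, and the double loss favors retina. Our single blot therefore cannot establish that lowering BMP is sufficient.

I will run twofold dilutions downward and probe phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Remaining activity is phospho-Smad over loading, divided by the same ratio in matched controls, provided the totals hold steady. I need a visible control phospho-Smad2 band, because my ceiling is the last dose that keeps it within control variation. If every effective dose lowers it, I will switch inhibitors or report that we blocked both pathways.

Findings vary among labs, and fish may differ from frogs, so I must test this here. Nor can I assume dual blockade helps, since sustaining it can repress eye-field genes in adherent human embryonic stem cells. I will score eye-field expression and retina formation with and without the Activin/Nodal inhibitor SB431542.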